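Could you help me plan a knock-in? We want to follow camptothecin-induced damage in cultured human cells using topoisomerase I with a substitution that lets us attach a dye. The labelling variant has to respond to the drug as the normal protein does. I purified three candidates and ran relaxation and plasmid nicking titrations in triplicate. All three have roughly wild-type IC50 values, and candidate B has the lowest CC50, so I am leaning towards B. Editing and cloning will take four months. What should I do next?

Hold the editing order until you know how much nicked DNA each candidate makes at saturation. CC50 is measured against each protein's own maximum, so B could have the lowest value while trapping almost nothing. A normal IC50 cannot exclude this, because blocking relaxation does not guarantee that cleavage complexes accumulate. You could spend four months building cells that hardly show the damage you want to follow.

1. Confirm that the candidates and wild type have comparable drug-free activity and were tested at matched enzyme and DNA concentrations. Extend any titration that is still rising.

2. Requantify nicked plasmid as a percentage of input DNA, using gels that separate it from relaxed, closed circles. Undo any scaling to each curve's maximum.

3. Fit nicked DNA = baseline + A × c^h / (CC50^h + c^h). Here c is camptothecin concentration, h is the Hill slope and A is the net drug-induced maximum. Use each protein's own drug-free baseline, so that pre-existing nicks are not credited to the drug.

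4. Divide each candidate's A by that of wild type, and get an interval from your triplicates. This ratio should drive your choice. Where A is small, the error on CC50 can exceed the estimate itself.

5. Choose a candidate that keeps both wild-type amplitude and potency. Reject one with a much lower amplitude or higher CC50 as probably resistant. Treat a severalfold collapse as serious and a modest drop as a partial response, as there is no validated boundary. Until you have amplitudes, all three are undetermined.

6. Compare the drug response of the edited cells with otherwise identical controls. Any remaining wild-type topoisomerase I could mask resistance.

The ambiguity in CC50 is mathematical, so it applies to your protein. The experimental evidence comes from a few bacterial enzymes, however, and I cannot tell you how often human variants behave this way. Your existing gels should show whether B does.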